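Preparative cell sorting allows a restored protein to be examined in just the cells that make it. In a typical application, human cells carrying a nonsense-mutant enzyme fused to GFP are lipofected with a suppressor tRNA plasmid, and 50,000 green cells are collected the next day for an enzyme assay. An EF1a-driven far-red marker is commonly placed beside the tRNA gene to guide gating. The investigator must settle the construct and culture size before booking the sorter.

Estimating yield from transfection efficiency can leave the collection tube far short. Although tRNA genes use Pol III, a strong Pol II cassette on the same plasmid can lower the proportion of cells showing suppression severalfold, to less than 2% at 20 hours. A quick inspection misses this because marker frequency and the intensity of the remaining green cells may be almost unchanged.

The most important step is to give the tRNA gene its own plasmid and co-transfect the marker. Inspect the backbone for other Pol II units, including mammalian resistance genes. Where a single vector is unavoidable, test a weaker promoter. Reorientation offers little, since the loss occurs in both tandem and convergent constructs.

Next, make a provisional budget. For a combined vector, assume about one tenth of the positive fraction expected from the tRNA-only plasmid, treating this purely as a planning allowance. The required harvest is N = E / (f × r), where E is the number of cells wanted, f the positive fraction and r the recovery. If an expected 10% becomes 1% and recovery is one half, collecting 50,000 cells takes ten million.

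Then run a pilot with the tRNA-only plasmid, the combined vector and the two-plasmid mixture. Equalize copy numbers and make up the mass with promoterless DNA. Add a marker-only sample to establish background readthrough, and a combined vector with an inactive Pol II cassette to separate activity from size.

Finally, measure at about 12 hours and at the intended sorting time, since the deficit can grow. Record the green percentage of all live cells separately from brightness, and use the endpoint percentage as f.

The evidence is confined to short transient transfections in one cell line with closely spaced promoters, and the mechanism is unproven. It does not cover integrated or viral constructs. The pilot must also confirm that separate plasmids preserve suppression.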